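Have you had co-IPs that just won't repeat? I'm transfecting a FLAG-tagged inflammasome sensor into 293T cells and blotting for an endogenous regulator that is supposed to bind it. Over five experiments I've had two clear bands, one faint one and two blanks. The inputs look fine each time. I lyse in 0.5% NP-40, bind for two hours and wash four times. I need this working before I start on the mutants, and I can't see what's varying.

My best bet is a weak interaction that you're losing to a variable extent in the washes, since small differences in timing and temperature matter when a partner comes off quickly. Try 0.1 to 0.2% NP-40 and 150 mM NaCl for three quick, ice-cold washes, with one hour of binding. Use fresh lysate and handle only a few tubes at once.

Next I'd suspect the state of the sensor. Overexpressed inflammasome proteins can aggregate or self-activate, so similar inputs needn't mean similar amounts of binding-competent protein. Use less DNA, fix the confluence and harvest at 24 hours, and take inputs after the clearing spin. If the regulator is DPP9, check your inhibitor cocktail too, as active-site inhibitors can disrupt binding to NLRP1.

The quickest clue is to reprobe your five IP blots for FLAG. If the bait tracks the partner, the problem is capture or elution, so check bead amounts and losses. If it is steady, split one lysate between the old and gentle washes in duplicate, with an empty-vector control.

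Should it stay erratic, crosslink the cells with about 1 mM DSP for 30 minutes and quench with Tris, or coexpress the tagged regulator. Get three consecutive successes before starting the mutants, then include wild type every time and normalise to recovered bait.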